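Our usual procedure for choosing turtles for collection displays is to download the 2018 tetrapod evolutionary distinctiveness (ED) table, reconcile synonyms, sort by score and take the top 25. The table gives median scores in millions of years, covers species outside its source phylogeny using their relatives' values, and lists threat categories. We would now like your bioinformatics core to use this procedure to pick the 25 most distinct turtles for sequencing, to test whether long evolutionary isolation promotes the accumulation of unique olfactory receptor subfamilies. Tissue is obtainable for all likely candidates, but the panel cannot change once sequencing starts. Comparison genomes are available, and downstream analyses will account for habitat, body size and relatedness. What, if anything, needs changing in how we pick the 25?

For displays, you want species that represent a lot of evolutionary history, and an approximate ranking does that well. Here the score has to stand for how long each lineage has been on its own, so let's see whether it does.

Tissue availability won't bias the choice, synonyms are handled, and the threat categories don't enter the ED score. Habitat, body size and relatedness are covered downstream, although those adjustments can only work with the species you've sequenced.

What about the species missing from the source tree? Their scores come from relatives, so a recently split species could inherit a high value without any evidence of its own isolation, although tests of how well such borrowed scores hold up have had mixed results. Taking a median doesn't supply that evidence. I don't know how many of your top 25 are affected, but you couldn't swap them out later.

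We could just drop those, but would the remaining scores mean what you need? ED adds a species' own terminal branch to a share of every ancestral branch. Imagine two sisters that split two million years ago at the end of a hundred-million-year stem. Each scores at least 52, and could outrank a species that has been alone for 35 million years. Yet receptor subfamilies gained along that stem would probably be shared by both sisters, with only two million years for either to gain its own. So even a correctly calculated score can pick the wrong animal for this question, and sorting the table won't do.

I'd choose the 25 by terminal branch length, meaning time since the split from the closest living relative, on a current dated molecular turtle phylogeny, using only species placed by their own sequence data. Before locking the panel, check each finalist for close living relatives missing from that tree, since their absence would make its isolation look longer than it is.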